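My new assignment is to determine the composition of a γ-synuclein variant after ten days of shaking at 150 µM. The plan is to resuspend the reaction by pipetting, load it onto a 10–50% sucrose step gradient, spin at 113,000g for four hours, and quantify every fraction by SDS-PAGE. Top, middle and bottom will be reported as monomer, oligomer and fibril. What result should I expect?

Each identity here hangs on a single measurement, depth. Wherever two species give the same reading, the anticipated one collects the credit for both. I remember this from DNA mismatch repair assays, where cutting by a diagnostic enzyme signals repair. Two nearby nicks on opposite strands can break unrepaired DNA into matching pieces, so repair looks better than it is.

After ten days I anticipate fibrils, and would happily give that name to everything at the bottom. If dense oligomers form, I should expect too much apparent fibril and too little oligomer. I might even declare complete conversion with a substantial share still nonfibrillar. I can't predict how much, since the evidence comes largely from one variant and close relatives behave differently.

What is known is that dense oligomers can share the 50% layer with fibrils, but are left behind when fibrils are pelleted from plain buffer. So I'll amend the plan. First comes 100,000g for 30 minutes without sucrose, giving the soluble fraction, s, relative to unspun sample. Then that supernatant goes on the gradient, where I'll measure the share, m, running with fresh monomer. I'll report fibril as 1 − s, monomer as s × m, and oligomer as s × (1 − m).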